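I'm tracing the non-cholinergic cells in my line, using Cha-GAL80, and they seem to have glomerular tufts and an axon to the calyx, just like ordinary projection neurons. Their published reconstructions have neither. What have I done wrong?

You are most likely tracing ordinary cholinergic projection neurons that Cha-GAL80 has failed to silence. It uses a promoter fragment that misses some cholinergic cells, and a strong GAL4 can overwhelm it, so remaining labelled doesn't prove a cell is non-cholinergic. Whole groups can escape, so keep every cell type in the parent line as a candidate until you see it go dark. Your trace may also start in the right cell and jump onto one of these where their fibres touch.

The quickest check is to stain for ChAT alongside GFP and follow the calyx axon back to its soma in single optical sections. A ChAT-positive soma means escape. In that case, account for the projection neurons' known arbors first, provisionally assign the remainder to your cells, and leave inseparable overlaps unassigned. If the soma is negative, recheck each branch point at 63x with steps of about 0.3 µm, looking for crossings or abrupt changes in thickness or brightness.

Image the line without Cha-GAL80 at the same settings, too. If the patterns are identical, the GAL80 may be ineffective in these cells or may have been lost, so check by PCR or rebuild the cross from a fresh stock.

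For reliable tracing, I'd use MultiColor FlpOut with a short heat shock, starting around 10 to 15 minutes at 37C, and trace only isolated, ChAT-negative cells. Alternatively, intersect your driver with a Gad1 or VGlut line, whichever matches the expected transmitter. If isolated ChAT-negative cells still have both features, compare them with the connectome using NBLAST, as your line may label a different type from the published one.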